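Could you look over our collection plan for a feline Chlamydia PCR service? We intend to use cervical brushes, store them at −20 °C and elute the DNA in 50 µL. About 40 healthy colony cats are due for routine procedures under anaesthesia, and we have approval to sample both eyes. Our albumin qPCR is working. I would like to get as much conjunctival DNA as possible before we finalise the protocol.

Change your default collector to a small flocked swab. From healthy feline eyes, it should provide in the region of five times more host DNA. A brush's scraping power is misleading, because recovery also depends on reaching the surface, keeping hold of cells and letting them go during lysis.

Use the colony to confirm this, since other models and kits may behave differently.

1. Give each cat both devices, with sides randomised. Leave out cats with ocular inflammation or a positive Chlamydia result.
2. Aim for 8 × (SD/difference)² + 2 usable cats. An assumed paired SD of two cycles requires 34 for 80% power to detect one cycle.
3. Follow your planned storage and extraction, then assay albumin in duplicate with standards. Check that diluting tenfold adds roughly 3.3 cycles.
4. Take brush minus swab Ct within cats, inspect normality and perform a paired t-test. Raise (1 + efficiency) to the mean difference for the yield ratio, counting perfect efficiency as 1.

This establishes DNA recovery. Diagnostic sensitivity needs a separate comparison in infected animals.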